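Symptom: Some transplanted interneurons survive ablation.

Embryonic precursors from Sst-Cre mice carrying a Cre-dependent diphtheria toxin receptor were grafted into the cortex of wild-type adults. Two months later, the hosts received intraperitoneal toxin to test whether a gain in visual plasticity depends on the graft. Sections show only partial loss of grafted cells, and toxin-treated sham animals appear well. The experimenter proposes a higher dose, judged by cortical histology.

Proceed with the higher dose. Titrating against the brain alone misleads when an animal carries the receptor gene throughout its body, because peripheral cells expressing the driver may die first. Such animals need an organ survey with low doses and early harvests. These hosts are wild type, so their own somatostatin cells, including those in gut and pancreas, lack the introduced receptor. Only the graft has it.

Increase the dose gradually, count surviving grafted neurons, and keep dose-matched sham animals to detect general toxicity. Use the lowest dose that clears the graft.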